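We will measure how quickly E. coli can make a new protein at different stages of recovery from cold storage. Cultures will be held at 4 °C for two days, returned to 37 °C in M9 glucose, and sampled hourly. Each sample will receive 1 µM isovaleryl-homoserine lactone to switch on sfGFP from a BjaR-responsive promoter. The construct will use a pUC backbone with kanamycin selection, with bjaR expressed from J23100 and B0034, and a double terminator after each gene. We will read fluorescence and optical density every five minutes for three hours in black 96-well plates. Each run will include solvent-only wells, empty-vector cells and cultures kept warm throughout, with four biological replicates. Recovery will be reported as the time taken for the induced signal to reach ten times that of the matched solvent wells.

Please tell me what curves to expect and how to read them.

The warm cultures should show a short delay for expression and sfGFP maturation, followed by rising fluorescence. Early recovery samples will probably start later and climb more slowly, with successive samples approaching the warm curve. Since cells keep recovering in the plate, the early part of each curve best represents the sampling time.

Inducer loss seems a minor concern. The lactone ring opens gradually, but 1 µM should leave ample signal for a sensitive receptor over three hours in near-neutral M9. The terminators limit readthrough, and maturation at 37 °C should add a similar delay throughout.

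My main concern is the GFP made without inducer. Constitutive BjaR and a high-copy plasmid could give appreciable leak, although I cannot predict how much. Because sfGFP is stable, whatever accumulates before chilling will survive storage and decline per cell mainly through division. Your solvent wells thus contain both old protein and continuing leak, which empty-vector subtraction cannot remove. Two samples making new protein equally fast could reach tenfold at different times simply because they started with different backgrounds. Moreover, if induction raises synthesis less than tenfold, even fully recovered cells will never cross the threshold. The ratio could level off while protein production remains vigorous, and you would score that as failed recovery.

Since the construct is still a plan, it is worth asking which part creates that leak. J23100, B0034 and pUC all push BjaR upward, and an abundant activator may drive transcription without its ligand. How badly cannot be calculated from the parts list. Experimental results, though sparse, indicate that such designs induce only a few-fold, so even your warm controls would probably never cross. Cutting BjaR translation to about one percent tends to reduce background sharply without sacrificing induced signal.

Give bjaR a very weak ribosome binding site such as B0033, keeping the reporter strongly translated. More inducer will be needed for half-maximal response, but 1 µM should remain ample. Run one warm dose response first, to verify a ratio comfortably above ten and a solvent signal measurable above empty vector.

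With little inherited GFP, the induced curves should separate promptly from solvent. Crossing times that shorten towards the warm value across successive samples then indicate recovering capacity to make protein.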